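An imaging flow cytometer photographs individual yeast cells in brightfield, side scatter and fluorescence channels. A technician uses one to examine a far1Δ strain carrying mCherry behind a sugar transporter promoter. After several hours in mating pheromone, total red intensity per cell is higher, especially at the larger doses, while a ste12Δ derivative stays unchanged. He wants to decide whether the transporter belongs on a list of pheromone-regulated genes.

**1. Do these observations establish regulation?**

No. Pheromone can raise reporter per cell from any promoter, roughly three- to fourfold in sensitized strains. This boost also depends on dose and Ste12, and it survives FAR1 deletion.

**2. What should he do?**

He should treat matched constitutive mCherry strains alongside, retain shmoos, and subtract treatment-matched autofluorescence. He should then divide intensity by linear side scatter and calculate treated-to-untreated ratios.

**3. What would justify listing the gene?**

The controls must normalize to about one, showing that this instrument's scatter captures the boost. His promoter must clearly differ, with mRNA confirming it.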